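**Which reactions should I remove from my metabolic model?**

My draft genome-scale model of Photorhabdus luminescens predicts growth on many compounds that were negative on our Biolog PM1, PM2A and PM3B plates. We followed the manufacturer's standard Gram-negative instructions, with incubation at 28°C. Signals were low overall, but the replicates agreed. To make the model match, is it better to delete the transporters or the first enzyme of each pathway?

**Best answer**

Delete nothing yet, because you may be fitting false negatives. Those instructions use IF-0a, which is reported to impair Photorhabdus respiration and growth. Replicates would all share that bias. Tested strains also lack the ability to use inorganic nitrogen.

The evidence is narrow, so check your strain in IF-0a and ammonium-free M9, with matched cells and dye, and mannose plus Casamino Acids in both. If IF-0a is paler, it is suppressing your signal.

Then repeat the plates in that M9: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, sterile and at pH 6.8, with 1× Dye Mix A. Supplement PM1 and PM2A with 0.05% w/v Casamino Acids, and PM3B with 20 mM D-mannose alone. Dilute an 85% transmittance suspension a hundredfold, add 100 µL per well, and record triplicates for 48 hours.

Rescore against the negative controls, and include the supplements in your simulated media. Since the dye measures respiration, confirm remaining mismatches with growth tests before removing reactions.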